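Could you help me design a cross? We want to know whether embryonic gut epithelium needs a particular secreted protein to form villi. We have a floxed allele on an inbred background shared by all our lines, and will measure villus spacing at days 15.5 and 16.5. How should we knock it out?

Strain differences are the common concern, but your shared background deals with them. The harder demand is that a single manipulation must succeed across a whole tissue. Cells left unchanged get counted as treated and weaken the result. Something similar happens when cultures receive several plasmids: many marker-positive cells fail to express the full set, nobody knows why, and output per cell is understated.

Your unchanged cells would keep secreting, so villi could form normally even if they depend on the epithelial protein.

An early, popular driver is no guarantee. Shh-Cre can conceal a role for Wnt5a in lung branching that later Sox9-Cre brings out, probably by leaving cells undeleted. That isn't consistent between labs, and needs testing in gut. Set up two independent drivers, such as Shh-Cre and Villin-Cre, with Cre-only controls. Assess loss with a floxed-exon probe as villi emerge, and consider flox/null if many cells stay positive. Tie any negative result to its genotype and stages, saving "dispensable" for verified, near-complete loss, preferably with both drivers agreeing.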